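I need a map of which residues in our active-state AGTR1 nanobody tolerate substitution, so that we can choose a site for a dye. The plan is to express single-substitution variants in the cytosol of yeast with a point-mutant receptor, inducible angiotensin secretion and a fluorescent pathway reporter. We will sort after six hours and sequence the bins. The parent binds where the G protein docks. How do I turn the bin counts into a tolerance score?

Most people would score enrichment among dim cells as retained binding, reasoning that a working nanobody displaces G protein. That could turn your map upside down. Cytosolic active-state nanobodies raise mutant AGTR1 output in agonist-secreting yeast by roughly two- to tenfold or more, with no rise at baseline. They also increase surface receptor, although whether that causes the brighter signal is unsettled. You cannot assume brightening either, since the active-state nanobody AD101 shuts down the adenosine A2A response.

1. Put the parent and an irrelevant nanobody into separate cultures of your screening strain.
2. Read both at six hours with zero, intermediate and maximal agonist. Correct for cell density.
3. If the parent raises output, treat bright as parent-like. If it lowers output, treat dim as parent-like. If nothing changes, confirm nanobody expression and agonist response, and keep both tails separately without assigning tolerance scores yet.
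4. Sort at the agonist level that best separates the two controls. For a brightening parent, leave the gate loose enough to catch twofold gains, then counter-sort without agonist for baseline cells. This scheme is extrapolated from single clones and may perform differently in a library.
5. For each variant, calculate log2 of its frequency in the parent-like bin divided by its input frequency. Rescale so that the irrelevant nanobody, spiked into the library, scores zero and the parent scores one. This measures retained reporter activity, which can reflect expression as well as binding.
6. Retest promising variants individually, excluding any dim clones that have lost receptor or reporter. Keep reproducible enhancers even if they show no surface gain.
7. Confirm that the finalists spare an unrelated receptor and raise AGTR1's agonist affinity.

Put the dye at an exposed position where several substitutions preserve the parent's measured behavior.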